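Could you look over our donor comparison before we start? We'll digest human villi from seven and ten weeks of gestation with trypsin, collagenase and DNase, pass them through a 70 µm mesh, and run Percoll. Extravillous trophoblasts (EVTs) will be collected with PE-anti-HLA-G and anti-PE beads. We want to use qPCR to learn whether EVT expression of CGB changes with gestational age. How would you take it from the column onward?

The usual next step is to lyse the whole eluate, but that assumes everything retained is an EVT. This preparation can also recover syncytiotrophoblast fragments, which are rich in CGB transcripts. Unequal carryover could therefore look like an effect of age.

Before lysing each preparation, stain an aliquot with Hoechst and examine about 600 objects. Fragments measure roughly 25–80 µm and hold 5–15 nuclei, while EVTs are smaller and have one. Look for individual cell outlines so that you don't score clumps as syncytia. A count of zero puts fragments below about 0.5%, although a transcript as abundant as CGB still calls for caution.

Where you find fragments, pick mononucleated cells with a pipette under the microscope, confirm high HLA-G and MMP2, and compare their CGB with that of whole eluate. Markedly lower CGB in the picked cells indicates that carryover affects your measurement.

In that case, use picked cells if small pools will supply your qPCR. If picking is unmanageable, try a strainer of about 20 µm, and adopt it only if a recount shows adequate fragment removal and tolerable EVT loss.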